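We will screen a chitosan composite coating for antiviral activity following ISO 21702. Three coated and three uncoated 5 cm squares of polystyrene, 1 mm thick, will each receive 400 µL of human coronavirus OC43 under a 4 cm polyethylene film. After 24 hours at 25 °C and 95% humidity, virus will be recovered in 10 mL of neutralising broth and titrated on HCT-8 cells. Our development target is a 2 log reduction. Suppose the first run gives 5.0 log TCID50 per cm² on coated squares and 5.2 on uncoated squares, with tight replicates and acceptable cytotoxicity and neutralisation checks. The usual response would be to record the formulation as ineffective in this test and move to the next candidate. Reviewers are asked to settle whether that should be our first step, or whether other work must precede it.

The observed reduction is 0.2 log, about 37%, against a target of 99%. With tight replicates, ordinary titration error cannot plausibly cover the 1.8 log shortfall. Further work would be justified only if something in the test could have concealed substantial activity.

The polystyrene and polyethylene might themselves adsorb or inactivate virus, depressing the control and shrinking the difference. However, 5.2 log per cm² over the 16 cm² contact area is about 2.5 million TCID50 recovered, so the controls retain ample virus to reveal a 2 log fall. The coated squares also retain nearly as much, which is direct evidence of survival on the coating. Chitosan could bind virus and hinder recovery, but that would exaggerate its activity. Leached material harming the cells could mimic viral damage and inflate the titre, while incomplete neutralisation could lower it, and the acceptable checks address both.

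The film and high humidity prevent drying, but they also keep a layer of liquid only about 0.25 mm deep against the coating for 24 hours. That gives virus considerable opportunity to reach the surface. The broth stops activity only after this exposure and would not be expected to restore inactivated virions.

The strongest candidate is the medium carrying the virus. Besides preserving infectivity, it supplies buffer, salts and possibly protein. Chitosan loses much of its positive charge near neutral pH, and protein can mask its surface, so these could well explain weak performance. They would not invalidate the result, however, because the chosen screen asks whether the coating works against such an inoculum. Activity in an acidified or unusually clean suspension would answer a different question. Nothing stated suggests that the composite needs light or another activation step that the test omitted.

The usual response is therefore the right one, with high confidence. The formulation should be recorded as ineffective against OC43 under these ISO 21702 conditions, with a reduction of 0.2 log, and screening should move to the next candidate without further work.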